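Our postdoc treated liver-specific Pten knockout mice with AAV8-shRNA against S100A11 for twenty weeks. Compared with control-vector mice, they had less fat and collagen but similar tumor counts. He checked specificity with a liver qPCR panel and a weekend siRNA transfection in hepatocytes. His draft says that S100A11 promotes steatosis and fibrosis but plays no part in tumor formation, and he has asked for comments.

Blot those livers for S100A11 and S100A10 with paralog-specific antibodies before claiming this. Sustained knockdown can deplete S100A10 protein, which both of your checks can miss. That loss could inflate the fibrosis benefit and offset a drop in tumor number. Evidence is limited, and labs report opposite effects of S100A10 loss on fat. If the protein is below control levels, add a matched S100A10-only knockdown to learn the direction in your mice. Attribute the outcomes to the treatment until S100A10 is shown to be preserved or has been restored.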